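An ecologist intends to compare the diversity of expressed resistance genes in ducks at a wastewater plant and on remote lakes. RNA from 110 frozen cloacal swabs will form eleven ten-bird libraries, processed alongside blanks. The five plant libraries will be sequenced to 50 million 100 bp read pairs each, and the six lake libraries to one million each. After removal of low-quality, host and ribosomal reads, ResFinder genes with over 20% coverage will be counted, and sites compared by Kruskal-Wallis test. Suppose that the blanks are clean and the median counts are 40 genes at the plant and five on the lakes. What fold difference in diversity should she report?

I first ask what makes a gene count. For a 1 kb gene, 20% coverage takes just over 200 bases, or about two read pairs. Detection therefore depends on both transcript abundance and sequencing depth, and the plant libraries have fifty times the depth. A transcript yielding 25 pairs there would yield about half a pair in a lake library and usually be missed.

What would I see if the sites were identical? Counts would match only if a million pairs already captured nearly every expressed resistance gene. That seems very unlikely, since host and ribosomal reads consume much of a swab library and resistance transcripts are a tiny share of the remainder. With a few abundant genes and a long tail of rare ones, depth alone could plausibly give 40 versus five. Clean blanks argue against contamination but say nothing about missed genes, and Kruskal-Wallis cannot separate site from depth.

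I would report no fold difference from these counts. Eightfold probably overstates any real enrichment. She should repeatedly subsample all libraries to the same number of filtered read pairs, reapply the coverage rule and compare those counts, or sequence the lake libraries to matching depth. The plant may still be richer, but only that comparison can say by how much.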